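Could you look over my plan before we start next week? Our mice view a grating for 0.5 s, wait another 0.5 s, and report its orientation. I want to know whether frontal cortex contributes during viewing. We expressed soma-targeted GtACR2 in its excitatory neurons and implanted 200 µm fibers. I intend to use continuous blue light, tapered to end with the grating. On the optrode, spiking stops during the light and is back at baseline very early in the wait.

Your plan can go ahead as written. I would worry about timing if you were silencing cortex by driving GABAergic cells with ChrimsonR, because rapid pulsing can then leave inhibition that carries into the following period, and you would need the slowest effective train. Your GtACR2 acts directly on the excitatory cells, and you have already seen them recover promptly. Keep the continuous light at the power you recorded with, and retain the taper to limit rebound. Randomly mix lit and unlit trials, include opsin-free controls, and compare accuracy between conditions.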